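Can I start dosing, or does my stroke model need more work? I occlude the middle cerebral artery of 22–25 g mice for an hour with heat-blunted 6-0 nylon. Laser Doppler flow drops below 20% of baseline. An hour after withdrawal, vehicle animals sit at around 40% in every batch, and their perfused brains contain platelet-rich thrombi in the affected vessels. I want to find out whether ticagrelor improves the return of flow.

You can start, and you should keep your present filaments.

The thing to check before such an experiment is whether untreated mice leave the drug anything to improve. Bare nylon acts mostly as a plug, and pulling it out can restore four fifths or more of baseline flow. A useful antiplatelet drug may then look inactive. In that case, people can dip the blunted filament repeatedly in 1 mg/ml fibrillar collagen and air-dry it, leaving about 5 µg to provoke thrombosis, although the support for this is preliminary.

Your controls, however, reliably stay near 40% and have platelet-rich thrombi. You already have some 60 percentage points of room and evidence that platelets are involved. Collagen would change a working model and might increase deaths.

Run the experiment in the ordinary way.

1. Choose the smallest flow gain that would matter, and calculate group sizes from the variance of your vehicle records.
2. Randomize mice to ticagrelor or vehicle on a fixed dosing schedule, and blind the surgeon and assessors.
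3. Keep tip diameter, anesthesia, body temperature and probe position consistent. Leave heparin out of any flushes.
4. Calculate flow as 100 × signal / preocclusion baseline, and require a fall below 20%.
5. Withdraw at 60 minutes and keep recording for another 60.
6. Exclude failed occlusions and perforations. Never drop a mouse just because its reflow is poor, since reflow is what you are measuring. Report deaths by group.
7. Estimate the difference in final flow between groups, with a confidence interval.
8. At 48 hours, see whether swelling-corrected infarct volumes and neurological scores agree with the flow result.

Provided the concurrent controls behave like your earlier ones, you can interpret the comparison as usual.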